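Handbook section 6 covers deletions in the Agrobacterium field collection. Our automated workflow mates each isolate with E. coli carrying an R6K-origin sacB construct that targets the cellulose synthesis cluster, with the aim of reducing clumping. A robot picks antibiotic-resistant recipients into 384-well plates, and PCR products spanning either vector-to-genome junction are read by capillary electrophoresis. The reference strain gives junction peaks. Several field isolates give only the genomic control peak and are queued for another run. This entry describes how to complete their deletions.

Move these isolates to a replicating donor. Their traces show no integration, and faster picking cannot recover a crossover that never happened.

1. Plate unmated recipients on each antibiotic, because native resistance can imitate integration.
2. Build a mobilizable, borderless pVS1 donor, since replication should give recombination more opportunities.
3. Put FRT-flanked spectinomycin resistance and sfGFP between 1 kb arms, with sacB, eforRed and another resistance gene outside. Resistance alone cannot distinguish replacement from free plasmid.
4. Mate, then select on spectinomycin while counterselecting E. coli.
5. Grow eight colonies separately overnight without antibiotics, because direct transfer to sucrose can cure poorly.
6. Plate on M9 with spectinomycin and 10% sucrose to demand the cassette without the backbone.
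7. Have the robot pick green colonies lacking red, then restreak and let color develop. Sucrose lets some plasmid carriers through.
8. Confirm replacement with primers outside both arms, excise the cassette using an unstable Flp plasmid, cure that plasmid, and sequence. One FRT scar remains.

Evidence across strains is thin, so pilot one isolate before committing the queue.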